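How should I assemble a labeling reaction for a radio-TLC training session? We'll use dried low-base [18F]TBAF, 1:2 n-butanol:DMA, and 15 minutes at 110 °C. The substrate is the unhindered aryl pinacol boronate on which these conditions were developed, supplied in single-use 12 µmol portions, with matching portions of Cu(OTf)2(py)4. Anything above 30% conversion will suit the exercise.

Best answer: Where a metal has to engage two reactants, the order of assembly can affect how far a small amount of substrate goes. In this reaction, a 5-minute room-temperature stir of copper with fluoride before adding boronate can roughly double conversion at around 7 µmol, probably by letting a copper–fluoride complex form. That becomes decisive when precursor is scarce or the target is high.

You have 12 µmol per run and a target of 30%. At that loading, this substrate gives around 60% with ordinary mixing, which leaves a comfortable margin.

Just take up the fluoride in 200 µL n-butanol, add the boronate and copper in a total of 400 µL DMA, and heat. After 15 minutes, cool, quench with 1 mL water, and let the trainees spot their plates.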